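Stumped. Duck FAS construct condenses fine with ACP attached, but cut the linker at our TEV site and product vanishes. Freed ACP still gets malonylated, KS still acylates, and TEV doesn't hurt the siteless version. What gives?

Most likely you've lost the tether's high local ACP concentration. Malonyl transfer is fast enough to survive that dilution, while condensation often isn't.

1. Titrate separately purified holo-ACP from 20 to 500 µM against 2 to 5 µM cleaved enzyme, keeping malonyl-CoA in excess. Product returning with dose points to concentration.
2. If that fails, the cut or its leftover residues may disturb docking. Try ACP with native flanking residues, then move the site further from the folded domains. E. coli holo-ACP is a cheap extra test because it naturally works untethered, though it may not suit your FAS.
3. Slow condensation may also lose out to substrate hydrolysis. Follow ACP by intact MS or urea PAGE, and replenish malonyl-CoA if the malonyl species disappears.

Run uncut enzyme alongside and include an overnight point. If you only need turnover, keep the tether.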